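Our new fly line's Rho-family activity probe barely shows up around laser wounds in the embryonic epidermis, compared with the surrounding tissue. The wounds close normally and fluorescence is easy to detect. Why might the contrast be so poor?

My best bet is that unbound probe is drowning out the recruited fraction. Assuming this is a localisation probe, there is only so much active GTPase to bind, so bright expression mostly adds background. Normal closure suggests the signalling itself is fine.

I'd consider these causes, in order:

- Expression may be too high. If dimmer embryos show better contrast, use one copy, a weaker driver or, with GAL4, a lower temperature.
- The binding domain may be too weak. If contrast stays poor at low expression, try a tandem version or another effector domain. Check any tandem in unwounded tissue, since back-to-back WASp CRIB domains can sit on the membrane without a stimulus. If yours does, putting the fluorescent protein between the domains or fusing one domain to dimericTomato may help. Recheck closure afterwards, since tighter binders can compete with endogenous effectors.
- Imaging may miss or dilute the signal. The active zone can be thin and apical, and the edge often sinks after wounding. Take stacks at 0.5 µm steps every 30 seconds, from before ablation through the first 20 minutes, and analyse only the slices containing the edge.
- You may be measuring the wrong place. Rho1 activity should lie near the actomyosin cable, while Rac and Cdc42 can be patchier and associated with protrusions, so averaging around the perimeter can hide them.

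The quickest test is one session comparing low and high expression, with a spectrally separate myosin or actin marker to locate the edge. Subtract background, divide by the prewound signal and draw line profiles across the margin. Include embryos expressing the fluorescent protein alone, because shape changes and wound autofluorescence can mimic weak recruitment, and check that no pixels are saturated.

If the probe looks no better than that control, express the constitutively active GTPase in stripes with engrailed-GAL4. Clear cortical recruitment means the probe can bind but probably lacks sensitivity at endogenous levels, while none points to the construct. In either case, an established reporter is the fastest fallback, such as the anillin-based probe for Rho1, and it doubles as a positive control for your wounding and imaging.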